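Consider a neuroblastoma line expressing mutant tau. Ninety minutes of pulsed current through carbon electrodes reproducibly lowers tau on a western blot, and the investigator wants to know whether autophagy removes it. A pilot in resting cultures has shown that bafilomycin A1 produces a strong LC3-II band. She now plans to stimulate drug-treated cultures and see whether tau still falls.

An inhibitor must be validated under the conditions in which it is used. Electrical stimulation can erase most of the LC3-II accumulation caused by bafilomycin, so a resting pilot may give false reassurance.

Prepare four groups of tau-expressing cells: vehicle and bafilomycin, each with sham or stimulation. Keep the drug present throughout, stimulate during the final ninety minutes, and harvest everything as the current stops. Waiting could let markers accumulate again. Blot LC3-II, normalize to a loading control, and confirm that the drug raises it under sham. Then calculate:

R = (bafilomycin − vehicle, stimulated) / (bafilomycin − vehicle, sham).

If R lies well below one, given replicate variation, the block is unverified and continued tau loss cannot be called autophagy-independent. Check viability, lysosomal acidity and drug inactivation, then validate another dose or blocker under stimulation. If R stays near one, interpret the inhibitor comparison normally.

Evidence for this interference is limited, and its mechanism is unknown. The four groups reveal whether it affects a particular system.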